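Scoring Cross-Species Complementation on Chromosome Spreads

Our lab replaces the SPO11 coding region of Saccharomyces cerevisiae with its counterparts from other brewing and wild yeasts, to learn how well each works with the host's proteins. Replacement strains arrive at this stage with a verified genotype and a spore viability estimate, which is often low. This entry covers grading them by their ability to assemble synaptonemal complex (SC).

1. **Keep NDT80 functional, and introduce no other prophase block.** This matters most. A poorly complementing gene is effectively a hypomorph. Lengthy arrest allows some hypomorphs that rarely synapse to show SC in the great majority of nuclei, probably through continued break formation, while others remain defective. Uniform arrest can therefore misgrade the genes, even when the native control looks normal.

2. **Use isogenic homozygous diploids at one fixed temperature.** Weakened Spo11 is often cold sensitive, so different incubators can create false differences.

3. **Pilot every strain, then harvest when Red1-positive nuclei and SC peak.** This enriches for prophase without prolonging it. For SK1 at 30°C, start with hourly samples from 3 to 7 hours. For slow backgrounds, bracket 15 hours at 31.5°C or 24 hours at 22°C.

4. **Co-stain Red1 and Zip1, and select at least 100 nuclei by Red1.** Red1 disappears by the first division, so it provides the stage matching. When nuclei are scarce, search more slides.

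5. **Classify the Zip1 pattern.** Record no SC for zero or one line, because polycomplexes can appear linear. Record partial SC for two or more lines, and full SC for lines across the whole nucleus.

6. **Calculate both ratios.** Use (partial + full) / Red1-positive nuclei for how often SC forms, and full / (partial + full) for how often it is complete.

7. **Check the grades.** They should persist at adjacent time points and broadly agree with unarrested crossing over at the same temperature. Use physical assays or spo13 dyads, since fully viable tetrads can overstate crossovers about twofold in weak strains.

8. **Treat any arrest as a separate experiment.** It asks whether a strain can synapse with extra time. The rescue is known from long, cold arrest of hypomorphs in one slow background, so include NDT80 partners to learn whether it affects foreign genes or short SK1 arrests.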